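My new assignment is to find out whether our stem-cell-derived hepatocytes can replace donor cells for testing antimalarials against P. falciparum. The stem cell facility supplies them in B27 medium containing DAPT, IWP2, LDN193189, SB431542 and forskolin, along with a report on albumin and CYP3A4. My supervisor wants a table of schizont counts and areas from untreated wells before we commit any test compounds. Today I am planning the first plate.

Counts and areas like these come from two successive events. A sporozoite has to establish itself in a cell, and that cell then has to support days of growth. The medium can influence either event, and may act on the parasite too. The facility's report measures none of this.

In primary hepatocytes, these five compounds maintain differentiation while supporting schizonts poorly, although three are helpful when given alone. I do not know whether stem-cell-derived cells behave likewise. If I tried only the supplied medium, I could reject usable cells because of their feed.

I will therefore split one cell batch among B27 base medium, base plus each compound singly, and the complete mixture. All wells will receive the same sporozoite preparation, with daily feeding before and afterward. On days five and seven I will record counts, median HSP70 area and host nuclei, and I will do this three times independently. The supplied mixture stays only if the parasites do better in it than in both the base and the best single-compound medium.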